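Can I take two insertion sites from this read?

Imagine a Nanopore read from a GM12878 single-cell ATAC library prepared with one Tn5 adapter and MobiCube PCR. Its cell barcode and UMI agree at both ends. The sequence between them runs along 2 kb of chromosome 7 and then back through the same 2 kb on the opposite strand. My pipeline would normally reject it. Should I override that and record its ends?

Let the pipeline reject it.

An override is warranted when a filter rejects reads merely because their UMIs agree. In this kind of library, that describes about four out of five reads with two barcodes, and losing them means losing roughly half of the usable reads. The condition for keeping them is that the insert aligns once.

Your insert aligns twice, first forward and then as its own reverse complement. That makes the read a foldback artifact. Both outer ends correspond to the same end of the original fragment, so recording them as two Tn5 insertions would count one site twice. Treating the whole sequence as a fragment would also turn 2 kb of genome into an apparent 4 kb insert. This holds whichever step of preparation or sequencing produced the read, and the agreeing tags do nothing to rescue it.

A pipeline built to split foldbacks could retain one copy of the sequence, but the turning point should not be assumed to be an insertion site. For your table of fragment ends, drop the read.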